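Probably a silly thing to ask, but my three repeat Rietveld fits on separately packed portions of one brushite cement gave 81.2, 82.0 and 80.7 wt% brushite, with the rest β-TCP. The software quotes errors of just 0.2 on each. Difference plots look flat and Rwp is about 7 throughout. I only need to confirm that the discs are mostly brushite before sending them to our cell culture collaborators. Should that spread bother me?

No, that spread is normal. Your results average 81.3 wt% with a standard deviation of 0.7, which is good repeatability, and the discs are clearly mostly brushite.

The two error estimates measure different things:

- The software's 0.2 reflects only the statistical precision of each fit.
- Your 0.7 also includes sampling and packing differences, particularly the preferred orientation of platy brushite crystals.

With flat difference plots and consistent Rwp, there's no need to refine further. Tell your collaborators the discs are about 81% brushite and 19% β-TCP by weight of crystalline material, and send them off. Do mention that they shouldn't autoclave them, since that converts brushite to monetite.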